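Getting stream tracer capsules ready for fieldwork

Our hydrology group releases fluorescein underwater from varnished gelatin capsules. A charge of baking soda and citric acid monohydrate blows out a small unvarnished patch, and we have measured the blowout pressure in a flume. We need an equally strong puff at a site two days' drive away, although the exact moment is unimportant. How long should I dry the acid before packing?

Leave it undried. Its crystal water helps make gas quickly, and your submerged gelatin patch seems to weaken the longer it waits. A dried charge could therefore blow out at less than half the pressure.

Take the moisture out of the workspace instead. Mix, fill and seal at 15–19% relative humidity, then heat-seal foil pouches containing that same air. Avoid coolers and desiccant, which embrittle gelatin. Expect a comparable but later puff for about three days. Field performance is uncertain, so first compare five stored capsules with five new ones in your flume.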